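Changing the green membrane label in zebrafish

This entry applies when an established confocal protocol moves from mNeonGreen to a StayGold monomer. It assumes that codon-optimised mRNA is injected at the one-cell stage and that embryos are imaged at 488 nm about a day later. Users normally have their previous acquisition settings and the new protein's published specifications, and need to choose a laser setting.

1. Begin with unchanged power for mStayGold, double for StayGold-E138D, and a calibrated increase for mBaoJin. In these embryos, the first matches mNeonGreen, the second is half as bright, and the third is also dimmer.
2. Do not scale from purified-protein specifications. They leave out folding, maturation and persistence, and can suggest half the power needed even after a safety margin.
3. Co-inject each identically tagged green mRNA with matching mScarlet3 mRNA, about 40 pg each, because injected doses vary.
4. Image roughly 20 embryos per construct, three fields apiece, without altering settings, so that intensities are comparable.
5. Subtract laser-off backgrounds and average green/red within each embryo, since embryos are the replicates.
6. Calculate B as the candidate's mean ratio over mNeonGreen's, and divide the old power by B. This works because signal is proportional to power below saturation.
7. Confirm image quality, because the starting values derive from one instrument. Repeat for other stages, fusions, temperatures or stable lines.
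8. Choose mStayGold for long recordings. All three resist bleaching better than mNeonGreen, but it needs no extra light.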